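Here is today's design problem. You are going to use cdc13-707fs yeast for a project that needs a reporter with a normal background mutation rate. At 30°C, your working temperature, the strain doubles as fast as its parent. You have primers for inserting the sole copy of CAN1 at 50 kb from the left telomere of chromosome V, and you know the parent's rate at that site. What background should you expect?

Expect about four times the parent's rate. The doubling time tempts you to assume that any damage stays at the chromosome tip, yet this mutant exposes easily mutated single-stranded DNA as far as about 70 kb inward. The excess is roughly sevenfold near 30 kb, twofold near 70 kb and gone just beyond 90 kb. So order new primers, and try a site just past 90 kb first. Put CAN1 there in both mutant and parent, grow both at 30°C, and adopt the site once their mutation rates agree.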